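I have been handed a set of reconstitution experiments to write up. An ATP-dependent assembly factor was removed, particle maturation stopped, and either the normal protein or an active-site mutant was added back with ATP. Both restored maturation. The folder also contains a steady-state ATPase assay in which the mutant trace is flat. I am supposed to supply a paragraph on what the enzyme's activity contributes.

Could that flat trace have revealed just one turnover? Probably not, if the products stayed bound, and one turnover might mature a particle. Repeating the assay won't help me. I need single-turnover reactions on the complex with alpha-labelled ATP, denatured so that retained ADP gets counted. I also want stalled particles tested with buffer, ATP and AMP-PNP. Stimulation by the analogue would favour binding alone, though failure would settle nothing. Today I can write only that the mutant supports maturation and repeated cycling seems unnecessary, leaving binding and one cleavage open.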